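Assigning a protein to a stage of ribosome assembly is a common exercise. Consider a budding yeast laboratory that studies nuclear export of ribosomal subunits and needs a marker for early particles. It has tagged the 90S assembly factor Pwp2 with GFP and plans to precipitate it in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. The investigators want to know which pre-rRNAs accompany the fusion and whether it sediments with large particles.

The bait determines the buffer. When the bait is the exportin Crm1, this standard mixture can leave every pre-rRNA at background, and a phosphate/NaCl buffer with EDTA, fluoride, vanadate and 0.2% NP-40 is the better starting point. Here the bait is Pwp2, an ordinary assembly factor, and no exportin interaction is being measured. The planned buffer is appropriate, and the work proceeds as usual.

1. Grow the tagged strain and its untagged parent to mid-log phase, then chill and harvest them. The parent shows how much RNA sticks to the beads without a bait.
2. Break the cells in the cold standard buffer with protease and RNase inhibitors. Clear the lysates and save a sample of each as input.
3. Incubate equal amounts of extract with anti-GFP beads for about two hours at 4°C.
4. Wash four times in the same buffer, keeping magnesium present throughout.
5. Use one fifth of the beads to confirm capture of Pwp2 by western blotting, and extract RNA from the remainder.
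6. Run input and bound RNA on a denaturing gel, transfer it, and probe for early and late species.
7. Separate another portion of extract on a sucrose gradient containing magnesium, and blot the fractions for GFP.

A properly behaving fusion should enrich 35S and 23S over the untagged control, without enriching 20S, 27S or 25S. The absence of these later species is expected for a factor restricted to the 90S stage and gives no reason to alter the conditions. On the gradient, particle-bound Pwp2 should appear in the 80–90S region.

Retaining magnesium also serves the second question. Sedimentation is informative only if particles keep their structure, and a buffer containing EDTA in place of magnesium would put that in doubt.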